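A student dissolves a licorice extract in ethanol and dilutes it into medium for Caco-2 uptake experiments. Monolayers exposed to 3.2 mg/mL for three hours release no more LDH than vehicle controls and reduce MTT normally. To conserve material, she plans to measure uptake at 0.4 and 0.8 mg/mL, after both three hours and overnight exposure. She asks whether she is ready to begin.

**1. What does her result establish about the working doses?**

It clears neither. Leakage can rise and then fall with dose, possibly because damaging constituents precipitate from concentrated mixtures. Her doses, four and eight times lower, could lie on the peak. The evidence for this pattern is narrow, so she must check her own extract.

**2. What should she run?**

She should prepare twofold dilutions in ethanol and add equal volumes to medium, giving 0.05 to 3.2 mg/mL. She needs LDH readings with vehicle and full-lysis controls at both times, since longer exposure can lower the damage threshold. She should also read cell-free mixtures at 370 nm before and after a brief, slow spin. If 100 × (before − after) / before climbs with dose, material is precipitating. Adding extract to lysate checks for assay suppression.

**3. Which doses may she use?**

For each time, she calculates 100 × (treated − vehicle) / (lysis − vehicle) and keeps tested doses below the first to exceed 10%, counting upward. If the lowest fails, she dilutes further. Healthy MTT never excuses leakage. Finally, she confirms LDH in the uptake wells themselves.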